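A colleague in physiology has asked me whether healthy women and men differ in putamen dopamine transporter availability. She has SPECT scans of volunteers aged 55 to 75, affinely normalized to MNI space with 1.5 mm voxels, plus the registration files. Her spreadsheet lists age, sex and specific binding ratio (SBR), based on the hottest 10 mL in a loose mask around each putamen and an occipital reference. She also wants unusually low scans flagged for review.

I can't simply compare those columns, because women have smaller heads on average. Affine normalization enlarges everything by its determinant, DET, whereas natural striatal volume follows only about intracranial volume^0.4. What remains in template space is a striatum proportional to DET^0.6. In a smaller head, 10 mL is a smaller and hotter share of it, so the pipeline alone could give women higher binding. A DET gap of 0.2 can be worth around 10% in SBR, enough to pass for biology.

I'll go back to the images and work in this order.

1. I'll express each matrix A as native millimeters to template millimeters, stripping out voxel scaling and inverting where needed. Then DET = |det(A[:3,:3])|.
2. I'll make sure the smallest heads have the highest values. I expect about 1.4 overall, with most between 0.9 and 2.0.
3. The essential change is the count. Our voxels hold 3.375 mm³, so each side gets **N = round((10,000 / 3.375) × DET^0.6)**. That reaches about 4,500 at DET = 2.0, and the masks need plenty of room beyond the largest count.
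4. I'll average those N hottest voxels, divide by occipital uptake and subtract one.
5. For flagging, I'll use each person's lower side and newly derived limits, since healthy values should fall by roughly a tenth.
6. I'll regress old and new SBR on DET, allowing for age and sex. I expect a weaker positive slope and a tighter distribution, with any visibly reduced scans standing further apart.

Then I can estimate the age-adjusted sex difference. Subtracting a fitted DET trend is an alternative, but it needs many normal scans from this camera, and a pooled slope could absorb a real sex effect.

I should tell her that support for the correction comes from diagnostic use with a whole-brain reference, so my regression is a necessary check for our occipital one. The exponent describes the whole striatum and may undercorrect the putamen. A small remaining advantage for women could still be geometric.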